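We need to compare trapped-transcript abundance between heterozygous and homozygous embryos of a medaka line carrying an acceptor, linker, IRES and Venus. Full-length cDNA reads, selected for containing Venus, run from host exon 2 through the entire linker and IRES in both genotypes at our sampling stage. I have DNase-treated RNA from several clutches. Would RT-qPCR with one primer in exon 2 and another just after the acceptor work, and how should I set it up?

Yes, use that pair. A linker primer becomes unreliable when a cryptic acceptor near the reporter causes the linker and IRES to be spliced out, something fluorescence cannot reveal. Your reads were selected through Venus and show that the mature message keeps this region in the material you will measure.

Aim for an amplicon of about 80–150 bases across the exon–linker junction. Reverse-transcribe equal amounts of RNA with random hexamers, so that detection does not depend on copying all the way through the IRES from the poly(A) tail.

Run a cDNA dilution series and look for an efficiency of roughly 90–110%, with a single melting peak. Include controls without template and without reverse transcriptase.

Match embryos by stage and treat clutches as biological replicates. For each sample, subtract the mean Cq of two stable reference genes from the target Cq to obtain ΔCq. Subtract the heterozygote ΔCq from the homozygote ΔCq to obtain ΔΔCq. If all efficiencies are near 100%, relative abundance is 2^(−ΔΔCq). Do the statistics on the ΔCq values.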